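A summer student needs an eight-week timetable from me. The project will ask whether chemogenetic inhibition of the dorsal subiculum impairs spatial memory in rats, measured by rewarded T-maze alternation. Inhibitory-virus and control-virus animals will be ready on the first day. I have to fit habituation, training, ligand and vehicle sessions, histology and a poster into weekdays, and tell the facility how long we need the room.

The timetable must include maze rotation before any drug testing begins. This inhibition produces no clear deficit in ordinary alternation, but impairs the same rats when the maze turns between runs. Without that condition, the student could spend the summer reaching a misleading negative.

Week 1 is for habituation and practice with a rotatable cross maze among visible landmarks. The student will learn to give a forced sample from the south, remove the rat, and turn the maze unpredictably by 90° or 180° in either direction. The choice starts from the new south arm, with north blocked and food at the room location opposite the sample.

Weeks 2 to 5 hold 12 standard training days, four rotation days and four spare days, at eight trials daily. Delay and handling will match throughout.

Weeks 6 and 7 cover both tasks under ligand and vehicle in both groups, counterbalanced and spaced for washout. Week 8 covers histology, the virus-by-drug-by-task analysis and the poster.

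I will book the room and the rotatable maze for seven weeks.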